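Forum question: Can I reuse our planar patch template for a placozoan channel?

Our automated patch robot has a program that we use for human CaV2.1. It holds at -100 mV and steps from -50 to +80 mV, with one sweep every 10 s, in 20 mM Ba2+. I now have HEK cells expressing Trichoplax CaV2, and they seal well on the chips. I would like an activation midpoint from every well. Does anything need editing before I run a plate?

Best answer: Yes. Insert 50 ms at -200 mV immediately before every test step, with no return to holding in between.

Unlike your human channel, Trichoplax CaV2 passes less Ba2+ current with each successive pulse, even after 60 s rests at -100 mV. Your template would under-read the later, more positive steps and probably pull the midpoint negative. Because all wells receive the same sequence, they could agree closely while sharing that error. The brief hyperpolarization stops the decline, although the mechanism is unknown.

Confirm that the robot can deliver -200 mV, and set the interval to 30 s to allow for ordinary recovery from inactivation. In a few wells, repeat a +10 mV step with and without the prepulse, and plot peak current against pulse number. The prepulse series should be flat. Speed up only if it stays flat, and seek another cause if it still falls.

Track leak in each well, since this voltage can stress seals. Give any human CaV2.1 comparison wells the same edited program.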